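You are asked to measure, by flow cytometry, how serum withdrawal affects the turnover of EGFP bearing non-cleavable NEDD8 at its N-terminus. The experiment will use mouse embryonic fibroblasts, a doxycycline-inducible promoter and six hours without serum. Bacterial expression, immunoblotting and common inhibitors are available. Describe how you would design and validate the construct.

Model answer. Low signal from a fluorescent fusion has two possible meanings: few molecules, or little light from each. An attached domain can cause the second, probably by upsetting folding or maturation, and so imitate rapid degradation.

NEDD8 joined directly to EGFP's N-terminus is nearly dark in mammalian cells. Any stabilization on serum withdrawal would go mostly unrecorded. Bacterial expression would falsely reassure, because the same fusion is bright there.

I would therefore separate the domains by eight residues, a length that can restore fluorescence while retaining quick turnover. In the fibroblasts, I would force accumulation by inhibiting ubiquitin E1 with 10 µM MLN7243 for two to three hours. Brightness is the change in mean fluorescence divided by the change in band intensity on an unsaturated GFP blot. I would accept the construct if this approached the value for an established destabilized GFP, and if a blotted cycloheximide chase confirmed a short half-life.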